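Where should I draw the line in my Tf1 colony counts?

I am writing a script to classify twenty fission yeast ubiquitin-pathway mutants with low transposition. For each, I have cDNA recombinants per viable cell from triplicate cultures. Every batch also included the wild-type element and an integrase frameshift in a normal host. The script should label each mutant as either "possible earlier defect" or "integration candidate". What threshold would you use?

Set the threshold just below the mean of several catalytically dead integrases, which means adding those controls to your assay. Verify that they make normal amounts of protein and give no integration. Integrase supports recombination without its catalytic activity, so using the frameshift, which lacks the protein, would pass mutants missing roughly a third of the appropriate signal.

Normalize everything to wild type. If your catalytic controls average 0.67, then 0.60 is a reasonable cutoff, though it is a judgment to check against your replicate spread. Mutants at the frameshift level belong under "possible earlier defect".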